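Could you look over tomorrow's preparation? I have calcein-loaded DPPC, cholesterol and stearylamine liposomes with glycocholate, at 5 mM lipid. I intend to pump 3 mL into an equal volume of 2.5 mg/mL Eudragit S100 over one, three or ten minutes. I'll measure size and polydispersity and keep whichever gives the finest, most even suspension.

Your three timings work out to 50, about 17 and 5 µL/s, all within the slow range where results look alike. You would miss the smaller, more uniform particles that rapid addition gives. Keep the S100 in the receiving vial so that it is in excess from the outset, and stir at 1000 rpm on ice. If clumping survives faster delivery, try both weaker and stronger polymer solutions, because insufficient polymer aggregates liposomes but adding more is no guarantee. Tomorrow, set the pump to 250 µL/s and deliver all 3 mL in 12 seconds.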